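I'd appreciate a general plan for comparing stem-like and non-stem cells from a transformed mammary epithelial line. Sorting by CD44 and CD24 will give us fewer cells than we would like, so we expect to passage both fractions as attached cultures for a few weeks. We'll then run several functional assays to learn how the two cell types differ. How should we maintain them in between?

Build your plan around complete medium: DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. In HMLER, the line for which this is known, it keeps both attached fractions true to type for roughly a month. Longer periods are uncharted.

You may be tempted by serum-free mammosphere medium because it enriches stem-like cells in spheres. With attached HMLER fractions, though, it costs you both sides of the comparison. The non-stem cells die, and the stem-like culture becomes partly epithelial within two weeks.

Experience differs between labs, so let your own cells settle the choice. Sort cleanly, noting starting viability, appearance and marker profiles. Give each fraction 14 days attached in complete medium and in any alternative you favour, then repeat those observations. You want surviving mesenchymal CD24-low cells in one culture and surviving epithelial CD24-high cells in the other.

When complete medium delivers that, use it, and verify the markers against parental cells on assay day. If every medium fails, skip expansion and assay shortly after the sort.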